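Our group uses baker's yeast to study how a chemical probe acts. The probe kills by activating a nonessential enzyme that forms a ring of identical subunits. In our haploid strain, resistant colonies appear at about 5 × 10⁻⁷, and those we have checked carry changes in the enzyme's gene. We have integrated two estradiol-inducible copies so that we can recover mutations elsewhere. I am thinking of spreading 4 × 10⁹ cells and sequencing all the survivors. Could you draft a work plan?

Prepare for about 2,000 colonies, which is 4 × 10⁹ multiplied by your existing frequency. It is tempting to think that all three genes must now fail. Yet their products share rings, and a routine missense defect in assembly can drag normal subunits into useless complexes. Your additions might not reduce the count at all. This expectation comes from sparse bacterial work, so use the following steps to test it in yeast.

1. Find out which gene supplies the enzyme while the probe is present. Quantify protein in the original and modified strains under all four combinations of estradiol and probe. Should the probe induce the endogenous gene, your inserts could become minor contributors. Heightened probe sensitivity would not prove that they mask mutations.

2. Start small. Grow several independent cultures of each strain and spread about 5 × 10⁷ cells per plate, anticipating around 25 colonies. If the strains give similar frequencies, postpone the large selection and revisit the design. Matching the copies' output is an untried remedy, and even a minor contributor can mutate to give resistance.

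3. Group the survivors by minimal inhibitory concentration, covering low through very high doses. Inoculate far fewer than two million cells, the reciprocal of your frequency. As a working guess, the strongest resistance reflects damage to the busiest locus, and partial resistance reflects damage to a quieter one. Partial resistance alone does not point to a new gene.

4. Use flanking primers to sequence each of the three copies, with its promoter, in representatives of every group. Whole genomes are worthwhile only when all three are unchanged, which may never happen.

5. Purify a mutant enzyme and mix it with a constant quantity of normal enzyme at ratios from 1:1 to 4:1. A loss of probe-stimulated activity that an unrelated protein does not cause supports dominance. Tag the two forms differently and look for shared complexes on native-gel immunoblots.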